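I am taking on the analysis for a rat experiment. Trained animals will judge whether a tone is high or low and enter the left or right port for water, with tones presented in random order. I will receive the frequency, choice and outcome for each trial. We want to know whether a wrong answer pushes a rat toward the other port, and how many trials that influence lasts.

One regression over everything could confuse a spell of side preference with a reaction to mistakes. In head-fixed male mice making visual choices with a wheel, pooled fits show error repetition, probably because of disengaged episodes, whereas engaged trials lean toward switching under random stimuli. That gives me a reason to check our rats.

I will code two predictors at each of seven lags, staying within sessions. The first, win_k, is +1 for a rewarded right choice k trials ago, −1 for a rewarded left choice, and otherwise zero. The second, err_k, does the same for wrong choices. Each rat gets this fit:

logit P(right) = bias + tone terms + Σ(a_k·win_k + b_k·err_k).

A negative b_k indicates switching. If the weights are positive and about as large at lag seven as at lag one, I should suspect side bias before a long memory. I will also see whether repetition increases along runs of errors. Either sign means splitting the trials, since an intercept per session would miss shorter episodes.

A GLM-HMM, which gives each hidden state its own logistic choice model, is a practical way to split. I will supply tone and bias inputs, initialise it several times, begin with two states, and compare one through four on held-out sessions. Steep psychometric curves will identify engagement. Choosing states by error weights would make my answer circular.

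I will try a posterior cutoff of 0.8 and values nearby, then refit by state. Both the current and the earlier trials get sorted, and lags keep their original numbering. Engaged errors may be scarce, so I expect wide intervals.

Last, I will simulate rats that change state without any history dependence and rerun the whole procedure, to measure switching created by the sorting. I will show each state's weights next to the pooled ones, and say engaged rats switch only if they outdo those simulations.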